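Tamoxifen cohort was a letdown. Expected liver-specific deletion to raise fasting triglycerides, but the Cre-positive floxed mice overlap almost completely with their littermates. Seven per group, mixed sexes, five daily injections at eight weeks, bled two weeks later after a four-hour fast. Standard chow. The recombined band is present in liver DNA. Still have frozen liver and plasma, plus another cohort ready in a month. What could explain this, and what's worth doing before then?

I'd first suspect incomplete loss of the protein. A recombined band can appear when only a minority of hepatocytes have deleted, so it says little about efficiency. Use the frozen liver for a western and RT-qPCR with a primer inside the floxed exon, then plot each mouse's triglycerides against what remains. You want roughly 80 to 90 percent loss for a hepatocyte-enriched gene. Genomic DNA will look less complete, because around 40 percent of liver cells aren't hepatocytes. Check the controls for recombination too.

If both RNA and protein persist, check your tamoxifen preparation and dose, typically 75 to 100 mg/kg daily for five days. A good fallback is AAV8-TBG-Cre at about 1 to 2 × 10^11 genome copies per mouse intravenously in Cre-negative floxed animals, with a control vector. If RNA is gone but full-length protein remains, wait longer. Unless this allele is already a verified protein null in liver, also check that every isoform needs the floxed exon and that your antibody would detect a shorter product, which could retain function.

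If deletion is good, the next likeliest explanation is that chow and a short fast don't stress the pathway enough. Tamoxifen also disturbs liver lipids and can still matter at two weeks. Finally, three or four mice per sex can only reveal a large effect, although near-complete overlap makes a big hidden difference unlikely. Replot by sex, measure liver triglyceride, and repeat the plasma assay with a glycerol blank, since free glycerol inflates readings in mice.

For the next cohort, aim for eight to ten per genotype per sex, or concentrate on one sex. Give everyone tamoxifen, bleed beforehand, and wait four weeks before sampling at a fixed time of day. Then test the mechanism you expect. For clearance, give olive oil at 10 µl/g by gavage and sample over four hours. For secretion, use poloxamer 407 at 1 g/kg intraperitoneally as the final experiment. If you can only do one challenge, four to eight weeks of Western diet is a reasonable general choice.

Run the western this week, since it decides whether you change the induction or the challenge.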